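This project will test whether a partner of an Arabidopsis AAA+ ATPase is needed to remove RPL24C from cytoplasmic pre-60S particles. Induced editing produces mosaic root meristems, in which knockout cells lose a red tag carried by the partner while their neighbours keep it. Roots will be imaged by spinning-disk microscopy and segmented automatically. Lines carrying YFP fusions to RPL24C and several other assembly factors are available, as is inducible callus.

**Reporter.** The primary reporter will be YFP-NOG1-1, provided uninduced roots show nucleolar signal and almost none in the cytosol. Its release is inferred from yeast to require prior RPL24C removal. RPL24C-YFP will not decide the outcome, because its already strong cytosolic fluorescence drops during a block even as the particle-bound portion grows.

**Endpoint.** Three days after induction, we will measure mean cytosolic YFP minus background at fixed settings. Within each root, we will subtract the average for red-positive cells from that for red-negative cells. A positive difference will support a block. Cytosol-to-nucleus ratios will be secondary, since nuclear dimming alone increases them.

**Threshold.** Existing evidence is too limited to supply a cutoff, so ours will come from variation in uninduced roots.

**Validation.** Nuclear retention under 10 µg/mL leptomycin B will verify shuttling. Since other maturation defects could also displace the reporter, cytosolic 60S fractions from day-six callus will undergo mass spectrometry, normalized to total signal. We will conclude that removal fails only if RPL24C, NOG1-1 and BUD20 are enriched over controls.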